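Can the wait before an experiment decide its outcome? Freshly cut slices of mature brain organoids attach to coated glass and sprout, whereas slices left floating for days can fail on identical glass. Possibly the wound heals into a less sticky surface.

C57BL/6J mice learn to fear a tone more readily after watching others receive it with shocks. House the observers alone from the day before, and they freeze less during the same training, for unknown reasons. In each case, a holding condition reaches into the test.

Exercise.

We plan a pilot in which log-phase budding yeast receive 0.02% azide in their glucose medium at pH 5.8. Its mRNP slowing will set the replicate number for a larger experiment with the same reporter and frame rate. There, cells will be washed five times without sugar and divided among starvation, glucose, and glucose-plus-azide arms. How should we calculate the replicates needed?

Solution. An effect size is being borrowed across a change in preparation. Because organisms carry recent conditions forward, it may not transfer. The washes occupy the place of floating or solitary housing, though here the interruption lasts only minutes and is needed for the starvation arm. Washing is known to blunt azide, so the pilot will promise too much, and the larger experiment could miss real slowing.

Expect diffusion to fall by about 60% with direct addition but only 30% after washing, probably because the cytosol acidifies less. At equal scatter, half the effect needs roughly four times the replicates. Keep the washes and change the pilot: use five spins of one to two minutes, resuspend in 2% glucose medium with or without 0.02% azide, and image at 30 minutes. Calculate from that difference and its variability.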